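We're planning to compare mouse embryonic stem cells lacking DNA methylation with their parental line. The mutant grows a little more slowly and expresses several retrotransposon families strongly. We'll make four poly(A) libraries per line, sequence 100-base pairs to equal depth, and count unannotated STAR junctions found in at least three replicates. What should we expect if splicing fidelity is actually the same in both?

One of your groups will transcribe more repeated sequence than the other, and that can change the measurement by itself. Reads seldom all match a reference perfectly. Where similar copies sit near one another, an aligner can sometimes improve the match by bridging them, and it labels the bridge an intron.

Your mutant's retrotransposon RNA offers more opportunities for this, even after poly(A) selection. I would expect an apparent excess of junctions, easily mistaken for faulty splicing. Its size in these cells is unknown, and reactivated elements may also splice for real.

To separate the two, test for STAR's repeat-induced introns directly. They can carry canonical motifs and long overhangs and recur in every replicate, so your threshold won't remove them. Run EASTR on all eight alignments before counting. It looks for similarity between the 100-base windows around each pair of splice sites, then checks genomic copy number. Remove flagged alignments, keeping other junctions that merely overlap repeats. Report the flagged fraction in each line and recount distinct junctions. If this artifact explains the excess, the gap between the lines should largely close.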